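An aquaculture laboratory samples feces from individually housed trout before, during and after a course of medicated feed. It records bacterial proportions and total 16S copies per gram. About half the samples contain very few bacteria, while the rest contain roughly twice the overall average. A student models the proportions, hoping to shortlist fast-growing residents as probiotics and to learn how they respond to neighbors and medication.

1. What should the student calculate first?

She needs the variance of the totals after dividing by their mean. Values split between roughly 0 and 2 give about 1, the warning level.

2. Which log-ratio Lotka-Volterra estimates become doubtful?

Growth rates may match an absolute fit not at all, even though load multiplies only interactions. Interactions usually match reasonably, and medication effects most closely.

3. Can she make her shortlist?

She should not base it on these growth rates. Because this guidance rests on limited mouse data, she should refit with absolute trout-gut abundances and check each class.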